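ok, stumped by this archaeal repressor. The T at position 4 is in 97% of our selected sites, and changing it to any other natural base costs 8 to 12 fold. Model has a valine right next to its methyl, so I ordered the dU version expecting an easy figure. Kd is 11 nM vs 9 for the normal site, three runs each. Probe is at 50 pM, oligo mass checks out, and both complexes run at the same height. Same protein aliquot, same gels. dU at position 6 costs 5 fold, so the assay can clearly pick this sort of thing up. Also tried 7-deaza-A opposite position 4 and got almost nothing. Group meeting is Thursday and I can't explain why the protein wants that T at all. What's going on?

Your dU result looks real, but it only shows that removing the methyl has little net effect on affinity. The valine could still be reading it.

1. My best bet, given your selection and model, is a masked methyl contact. Removing the methyl can let a protein distort the DNA, possibly recovering the lost energy elsewhere. How often this happens is unknown, but neither equal gel mobility nor your position 6 result excludes it.
2. It may be indirect readout, where the pair permits a kink or groove width that the complex needs. Both dU and 7-deaza-A could preserve enough of that. Check your selected sites for preferred neighbors, especially a flexible pyrimidine-purine step or an AT-rich run.
3. The protein may contact thymine O4 or the adenine amino group, which your analogs left intact.
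4. It may read the minor groove, where guanine's amino group would interfere, though T:A and A:T look similar from that side.

I'd next compare C:G with 5-methyl-C:G at position 4, beside T:A and U:A. Footprint the T, dU and methyl-C duplexes with DNase I, both free and saturated with protein. Rescue by methyl-C with a normal footprint supports methyl recognition, though methyls also affect DNA shape. A dU pattern that differs only with protein means your 11 nM describes a different complex. If methylation does nothing, binding stays specific and the footprints match, an important methyl contact is unlikely.

In that case, try C opposite inosine, which resembles T:A in the minor groove and C:G in the major groove. Rescue would point to minor groove recognition or deformability. No rescue would favor O4 or the adenine amino group, though it wouldn't exclude stacking effects. T opposite 2,6-diaminopurine is the reciprocal test, adding a minor groove amino group. If those point toward shape, vary the neighboring pairs and compare hydroxyl radical footprints, or use phasing analysis to test bending.

For Thursday, plot the penalties together: about 0.1 kcal/mol for dU4, 1.0 for dU6 and 1.2 to 1.5 for the natural substitutions. Footprint your existing T and dU duplexes now if they're long enough. Say that dU4 barely changes affinity and that the methyl contact remains unresolved.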